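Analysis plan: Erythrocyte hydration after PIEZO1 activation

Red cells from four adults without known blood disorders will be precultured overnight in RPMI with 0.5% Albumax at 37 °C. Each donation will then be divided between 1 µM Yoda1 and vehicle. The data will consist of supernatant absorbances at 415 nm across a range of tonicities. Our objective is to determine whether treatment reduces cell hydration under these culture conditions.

Base the primary comparison on samples taken at 6 and 24 hours. Dehydration needs approximately 6 hours to emerge in this medium, so an earlier endpoint risks missing it. Overlap at the secondary times, 0.5 and 3 hours, is anticipated.

For each donor and time, fit four-parameter sigmoids and report treated minus vehicle half-lysis tonicity. Negative differences indicate water loss. Accept a run only if the same dose shifts the curve within 30 minutes in saline containing 2 mM calcium. Because support for this schedule is sparse, verify it in a pilot.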